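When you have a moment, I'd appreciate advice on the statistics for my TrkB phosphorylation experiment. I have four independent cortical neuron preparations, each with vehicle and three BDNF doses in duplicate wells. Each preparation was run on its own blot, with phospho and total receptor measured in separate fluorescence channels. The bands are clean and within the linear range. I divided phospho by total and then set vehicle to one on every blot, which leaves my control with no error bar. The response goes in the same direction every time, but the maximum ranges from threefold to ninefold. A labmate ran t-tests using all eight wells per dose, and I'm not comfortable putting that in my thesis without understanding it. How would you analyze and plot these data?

Analyze log ratios with preparation as the unit, so n is four. Counting eight wells treats technical replicates as independent and overstates your evidence.

1. Return to the phospho/total ratios before setting vehicle to one. Take log2, since your effects are multiplicative, and average the duplicates.
2. Run a repeated-measures ANOVA matched by preparation, which absorbs blot-to-blot scaling.
3. Compare each dose with vehicle using Dunnett's test. If your question is whether response rises with dose, use a planned trend test instead.
4. Back-transform the differences to report fold changes with 95% confidence intervals.

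Plot the log ratios as four connected lines, one per preparation, so vehicle shows its spread too. A fold-change panel with vehicle fixed at one is also fine, because the dose intervals already include the control's uncertainty.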